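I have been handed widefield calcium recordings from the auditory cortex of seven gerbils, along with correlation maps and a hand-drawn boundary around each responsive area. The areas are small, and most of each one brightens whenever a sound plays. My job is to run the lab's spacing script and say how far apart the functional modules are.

The script picks the best-fitting wavelet, so I will get a number whether or not modules exist. If everything brightens together, my cropped map is basically a plateau, and its rim can drive the fit. Agreement among gerbils might only mean that we drew similar boundaries.

So I first need to know what each boundary yields alone. I'll set every pixel inside it to one correlation value and fit that with unchanged seeds, wavelets and search range. I should check whether the script subtracts the mean, since that would erase my control. If so, I'll substitute a smooth, nonperiodic decay with matched noise.

That gives me seven pairs of wavelengths. I'll run a paired test and report both values with a confidence interval for their difference. Before calling anything a spacing, I want a departure from the control and visibly repeating patches.

If the pairs match, I'll write that spacing could not be established for sound-evoked activity. I can't claim modules are absent, because the broad response could be hiding them.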